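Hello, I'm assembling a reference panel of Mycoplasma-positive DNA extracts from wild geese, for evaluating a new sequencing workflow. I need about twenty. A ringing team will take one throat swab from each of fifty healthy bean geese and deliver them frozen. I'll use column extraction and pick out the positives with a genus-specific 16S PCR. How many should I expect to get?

Your yield depends on two things: how many birds are colonised, and whether the spot you touch is where the colonists are. A microbe can be abundant in a population and still seldom reach a swab, because it keeps to another part of the body. No extraction method recovers what was left in the animal.

Goose mycoplasmas, unlike the well-known airway species of chickens, are associated with the cloaca and reproductive tract. From fifty throats I would expect a handful of positives at best. You would lose the catch, and might decide that only farmed or sick birds can supply your panel.

Healthy wild bean geese are a good source if you sample the cloaca. Ask the team to ease a sterile synthetic swab 1–2 cm into the vent and roll it against the lining, then keep it cool in preservative and freeze it that day at −20 °C or below. Add an internal amplification control for faecal inhibitors. Rates are poorly known and may vary between flocks, but fifty cloacal swabs should give you a fair chance of twenty positives.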